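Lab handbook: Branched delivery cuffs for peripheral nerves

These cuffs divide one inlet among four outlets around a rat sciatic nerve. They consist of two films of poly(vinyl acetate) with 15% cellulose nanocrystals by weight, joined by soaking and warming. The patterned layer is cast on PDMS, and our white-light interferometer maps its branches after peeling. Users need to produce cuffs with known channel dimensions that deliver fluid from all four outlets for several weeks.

Most people first try casting, peeling and bonding, because it gives the best depth map. However, such branches retain only about 25–50% of their depth once sealed. Embossing a flat sheet is no remedy, as it barely takes the pattern.

1. Design every branch, including the trunk, about 50 µm wide. Wet film is soft enough for adhesion to close 100 µm implanted channels, even after pressing. This guideline rests on limited evidence, so confirm it for your depth and cover thickness.
2. Cast the dimethylformamide dispersion and vacuum-dry it at 60 °C for one week to remove solvent.
3. **Leave the film on its mold and press both between PTFE sheets at 90 °C for one hour.** This is what preserves the shape during sealing, possibly by densifying the composite. Pressure is not standardized. Use the lowest that carries test pieces through bonding, and tolerate a little lost depth.
4. Cool and demold. If the film is brittle, apply water droplets to soften it, then vacuum-dry it at 60 °C for 30 minutes.
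5. Press the cover on its flat casting slab, so that the roof is strengthened too.
6. Soak both layers overnight in deionized water at 20 °C. Align and bond them at 50 °C for 15 minutes to seal the branches.
7. Section a finished spare, because the interferometer map predates sealing. For each branch, use the bonded height h in ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], with viscosity μ, length L, flow rate Q and width w. Expect only a rough estimate if the section is distorted.
8. Drive air through each submerged cuff to reveal blocks and leaks. Bubbles must come from all four outlets and nowhere else.

Recheck these settings whenever the formulation or bonding method changes.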